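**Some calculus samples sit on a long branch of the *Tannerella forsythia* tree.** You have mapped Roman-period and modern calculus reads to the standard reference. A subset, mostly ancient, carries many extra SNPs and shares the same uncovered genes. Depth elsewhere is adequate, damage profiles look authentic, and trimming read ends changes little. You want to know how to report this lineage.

**Likely cause.** These samples may contain *Candidatus* Tannerella abscondita, a sister species that still exists today. Its reads map to *T. forsythia*, but it largely lacks several hundred of that species' genes, including prtH and forsylisin. Neither depth nor damage distinguishes the two.

**Fix.** Determine the species before interpreting the branch.

1. Assemble and bin samples individually. Discard bins below 50% completeness or with 10% contamination or more.
2. Combine the rest with isolate genomes and ancient and modern metagenomic genomes spanning the genus.
3. Group them at 95% average nucleotide identity, and confirm that each group is a clade in marker gene trees.
4. Remap competitively to a representative of every group, flag mixed samples, and rebuild the alignments by species.

**Interpretation.** If the subset clusters apart from *T. forsythia*, report it as a different species and drop any claim of later virulence gain based on it. Missing genes alone cannot decide this, since repetitive genes assemble badly and AT-rich genes can drop out of ancient DNA. Nor does lacking known virulence genes prove harmlessness.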